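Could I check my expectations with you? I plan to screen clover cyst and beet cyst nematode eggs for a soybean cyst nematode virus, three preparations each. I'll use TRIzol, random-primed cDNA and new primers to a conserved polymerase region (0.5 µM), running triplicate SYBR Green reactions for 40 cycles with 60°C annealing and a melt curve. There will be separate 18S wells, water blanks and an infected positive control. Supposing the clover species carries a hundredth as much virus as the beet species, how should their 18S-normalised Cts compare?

Relative SYBR Green quantification works best on a known template in a familiar host. It assumes that fluorescence comes from the intended product, that primers work equally well across samples, and that the reference tracks RNA input. Clover and beet cyst nematodes are close relatives of soybean cyst nematode, so egg extraction should transfer well. Their 18S is highly conserved and forms a similar share of total RNA, making it a reasonable reference provided the cDNA is diluted enough for reliable baselines.

Primer dimers or off-target products could make the weaker clover signal appear too early. To shift it by even one cycle, they would have to contribute about as much fluorescence as the viral product. That is mainly a concern near the detection limit, and nothing given places these samples there. A beet Ct of 24, for example, would put clover near 31. The melt curves, water blanks and infected control are also well suited to exposing such products. A late signal with the wrong melting peak should be treated as unquantifiable.

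Viral sequence differences between hosts could also matter, since a mismatch near a primer's 3′ end can cost several cycles. Targeting a conserved polymerase region of the same virus makes this less likely, and there is no particular reason to expect it here. Sequencing a product from each species would confirm identity, although checking the primer sites themselves requires a flanking amplicon.

The clover samples should therefore have an 18S-normalised Ct, calculated as viral Ct minus 18S Ct, about 6.6 cycles higher than the beet samples, since log2 of 100 is 6.64. At 90% efficiency the gap would be about 7.2 cycles. With matching melt peaks and both signals within the assay's linear range, a gap of about seven cycles can be read as roughly a hundredfold less virus.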